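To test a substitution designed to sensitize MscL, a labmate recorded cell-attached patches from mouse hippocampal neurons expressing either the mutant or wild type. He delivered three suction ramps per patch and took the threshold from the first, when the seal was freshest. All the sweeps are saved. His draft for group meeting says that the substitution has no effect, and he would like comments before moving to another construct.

Cell-attached MscL responses come in two forms, and a mutation's effect may show in only one. Early cycles often produce small, flickery partial responses with similar thresholds across variants. Larger, smoother full responses that shut sharply on release tend to emerge with repetition, probably as cytoskeletal resistance weakens. His first ramps could therefore conceal a real effect, and three cycles may be too few to expose it.

He should mask genotype and pressure, classify the saved sweeps by waveform and drop any that do not regain baseline. Where full responses are scarce, he needs new patches given about ten ramps to roughly 150 mmHg, with matched 6–10 MΩ pipettes and fixed timing. He should average the pressure at current onset separately for each class and compare full thresholds across cells. Patches that never convert are counted but supply no full threshold. Partial values and cycles to conversion are reported alongside.

This pattern has had little testing, so he should verify stable full thresholds, agreement with excised patches and quiet reporter-only controls before judging the construct.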